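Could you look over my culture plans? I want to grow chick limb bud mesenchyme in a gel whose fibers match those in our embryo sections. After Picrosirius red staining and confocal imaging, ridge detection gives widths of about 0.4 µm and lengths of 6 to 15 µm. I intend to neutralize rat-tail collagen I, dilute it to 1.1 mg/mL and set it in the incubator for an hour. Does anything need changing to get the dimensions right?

Go ahead with your standard gel at 37 °C. The recipe needs changing when a tissue contains long bundles over a micrometer thick. Those call for crowding with 8 kDa polyethylene glycol at full volume occupancy, since chilling alone is unlikely to build them. Your fibers are only 0.4 µm wide and at most 15 µm long, which suits uncrowded collagen, the finest of these preparations. Cast a spare gel, image it in reflectance and apply your existing ridge detection, bearing in mind that such widths approach the optical limit.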